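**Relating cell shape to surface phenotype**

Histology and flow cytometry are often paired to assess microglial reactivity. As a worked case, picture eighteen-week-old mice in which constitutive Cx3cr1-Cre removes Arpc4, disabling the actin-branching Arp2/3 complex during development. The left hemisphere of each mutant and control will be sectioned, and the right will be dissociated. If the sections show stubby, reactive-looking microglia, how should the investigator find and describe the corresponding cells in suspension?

Most investigators would select CD11b-high cells and look for increased CD45. In adults of this genotype, however, reactive microglia remain CD45-low and form two populations, one CD11b-high and one markedly CD11b-low. Selecting on bright CD11b discards the latter.

Instead, accept all live CD45-positive singlets negative for CD3, CD19, Ly6C and Ly6G. Leave the microglial markers P2RY12 and TMEM119 out of the gate, as they also decline. View the complete CD11b distribution beside littermates and Cre-only controls stained in the same session, and record each population's proportion and intensities per animal. In the sectioned hemisphere, verify the microglial marker IBA1 against nuclear PU.1 in mutants and controls, then score CD11b within IBA1-positive cells.

A student might ask, "Do we actually know why some cells have so little CD11b?" The deletion is responsible, but the route is unsettled. Weaker TGF-β signaling is one candidate, and the dim cells might also be macrophages from blood or brain borders. A narrow gate loses them under either explanation, so gate broadly and report both populations.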